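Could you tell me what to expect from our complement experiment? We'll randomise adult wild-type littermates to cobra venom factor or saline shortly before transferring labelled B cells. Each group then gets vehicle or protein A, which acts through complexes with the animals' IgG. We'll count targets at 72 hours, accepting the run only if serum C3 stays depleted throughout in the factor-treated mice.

People usually worry that complement will recover midway, but your C3 criterion covers that. More interesting is that you remove one immune function while relying on another, since an unintended change in the second can be mistaken for a need for the first. Mice born without C1q respond weakly to protein A, probably because their antibodies make poorer complexes, and so knockout comparisons need a shared IgG supplement.

That problem requires the groups to have developed different antibody pools. Yours will have built theirs with complement intact, and will be divided at random only as adults. There is no lifelong difference to correct.

Go ahead using their own IgG, and calculate depletion against each group's vehicle controls. Acute complement depletion is not found to weaken this response, though the evidence is modest, so expect both groups to lose a similar share of their targets, roughly two-thirds with 1 mg of protein A.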